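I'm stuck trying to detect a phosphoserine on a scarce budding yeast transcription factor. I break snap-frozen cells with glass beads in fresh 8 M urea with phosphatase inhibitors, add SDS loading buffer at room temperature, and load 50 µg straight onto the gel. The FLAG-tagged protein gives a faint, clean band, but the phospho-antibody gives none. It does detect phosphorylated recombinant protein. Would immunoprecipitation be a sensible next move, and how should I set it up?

Yes, go ahead and enrich. A blank phospho-blot with detectable total protein can result from heating cells in SDS, and that situation calls for a comparison with unheated bead lysis first. Your cells are already broken with beads in urea and reach the gel without heating, so that cause is absent. With such a faint total band, limited sensitivity is a reasonable explanation.

1. Grow the tagged strain under conditions expected to favor phosphorylation. Include an untagged strain and, if viable, a tagged serine-to-alanine mutant. Pellet cold and freeze immediately.
2. Lyse as you do now, scaling up to a few milligrams of protein per sample. Add phosphorylated recombinant protein to a spare pellet before lysis, and blot that extract beside the same amount of standard to check recovery.
3. Clear the lysates and dilute them to below about 1 M urea in cold Tris-buffered saline with Triton and both phosphatase and protease inhibitors. Concentrated urea would disable the capture antibody. Spin again and save an input sample.
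4. Rotate with anti-FLAG resin for about two hours at 4°C. Save the unbound fraction, then wash three times with cold buffer containing inhibitors.
5. Elute in a small volume with FLAG peptide, and add loading buffer as usual.
6. Blot most of the eluate with the phospho-antibody. Probe the remainder for FLAG beside the input and unbound fractions to confirm that you concentrated the protein.

A convincing band will run with the tagged factor and be missing from both control strains. For further assurance, treat some captured protein with phosphatase after washing out the inhibitors, and confirm that the antibody ignores excess unphosphorylated recombinant protein.

If recovery and enrichment are good but the band is still missing, report that phosphorylation was not detected under these conditions, and consider other growth conditions or mass spectrometry.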